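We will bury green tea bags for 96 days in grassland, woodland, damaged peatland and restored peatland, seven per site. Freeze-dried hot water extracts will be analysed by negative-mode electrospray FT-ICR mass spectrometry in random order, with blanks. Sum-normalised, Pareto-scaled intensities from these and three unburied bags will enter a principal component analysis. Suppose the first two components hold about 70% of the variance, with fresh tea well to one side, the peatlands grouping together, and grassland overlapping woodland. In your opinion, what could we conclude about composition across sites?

You could conclude that burial changes the extractable composition of tea at every site, and that the buried samples form two broad groups, peatland and grassland with woodland, provided those clusters sit apart as your description implies.

Seven bags per site show the scatter within each group, random run order guards against instrument drift, and sum normalisation means that the pattern reflects relative composition.

The fresh tea deserves a thought, because such distinct samples will probably take up much of the first component, and hence much of the 70%. They would not, however, sort the 28 buried bags by habitat. Those bags share the same axes, and a split that remains visible with the controls included reflects differences in their own spectra. Finer contrasts could lie in later components, so describe the sites within each pair as similar on the main axes, without calling them identical.

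The broad habitat grouping therefore stands, and the loadings along the direction separating the two clusters will show which ions distinguish tea buried in peat.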